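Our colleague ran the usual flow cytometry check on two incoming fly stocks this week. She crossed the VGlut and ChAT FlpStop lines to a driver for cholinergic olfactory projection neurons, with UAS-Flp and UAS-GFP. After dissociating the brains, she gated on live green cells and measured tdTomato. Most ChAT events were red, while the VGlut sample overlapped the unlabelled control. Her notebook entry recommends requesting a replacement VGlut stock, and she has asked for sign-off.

Keep the VGlut stock and cross it to nSyb-GAL4 with UAS-Flp before requesting another. Her gate selects cholinergic neurons, which are not expected to express VGlut. A reporter within that locus may be shut down along with the gene, whichever instrument reads it, so a replacement would probably look identical.

Image the brains from the broad cross, looking for a reproducible subset of red neurons. Uniform labelling is not expected. Her ChAT sample already shows that the driver, Flp and detection work. If the broad cross labels too, the VGlut result is a real zero for that locus in these cells. Only if it stays dark should she investigate the stock or cross.

She should report double-positive events divided by all GFP-positive events as the labelled fraction, which sets only a minimum for inversion. Evidence for silencing is thin, and a cell-specific failure to invert would look the same. Sorting the green cells for orientation-specific PCR would separate the two.

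For future arrivals, she should check host-gene expression in the tester cells and write down a prediction first.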